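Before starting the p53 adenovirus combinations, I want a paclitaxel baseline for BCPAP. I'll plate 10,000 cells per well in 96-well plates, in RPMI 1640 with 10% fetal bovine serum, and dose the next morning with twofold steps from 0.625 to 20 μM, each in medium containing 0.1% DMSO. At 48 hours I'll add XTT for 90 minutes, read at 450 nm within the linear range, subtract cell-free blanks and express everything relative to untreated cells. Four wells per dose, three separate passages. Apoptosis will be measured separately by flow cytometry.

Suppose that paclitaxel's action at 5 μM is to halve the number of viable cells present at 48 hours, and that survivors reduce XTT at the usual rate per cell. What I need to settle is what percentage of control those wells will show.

Within the linear range, blank-subtracted XTT absorbance is proportional to the number of viable cells multiplied by the rate at which each reduces the dye. With half as many cells and an unchanged rate, the treated wells will make half as much formazan in 90 minutes. That holds whether the missing cells died or were never produced because of mitotic arrest, and the flow cytometry will help separate those.

The treated wells contain DMSO while the reference cells are untreated, so any solvent effect would be counted as paclitaxel's. To shift the answer appreciably, DMSO would have to alter growth or metabolism by itself. At 0.1% for 48 hours, its effect on a carcinoma line is usually a few percent at most. Even a 5% loss would only move 50% to 47.5%, which is within ordinary scatter between wells.

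For illustration, if untreated wells read 1.0 after blank subtraction, the treated wells will read close to 0.5. The 5 μM wells should show about 50% of control.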